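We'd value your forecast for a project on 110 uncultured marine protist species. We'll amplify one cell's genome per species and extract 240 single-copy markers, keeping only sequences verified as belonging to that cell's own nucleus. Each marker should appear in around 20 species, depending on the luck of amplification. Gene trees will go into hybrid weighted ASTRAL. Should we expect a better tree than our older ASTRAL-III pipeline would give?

Contamination by prey is the usual fear with single cells, but your verification step addresses it.

I'm more interested in the chance dropout, which leaves every marker describing a small minority of your organisms. An analytical improvement demonstrated on moderately patchy data may not survive when the holes make up most of the table.

For you they make up about 82%. Hybrid weighted ASTRAL improves on ASTRAL-III with 20–60% of species missing at random, whereas at 80% it can do worse. Why is an open question, and applying a limited simulation result to single-cell protists gives only grounds for suspicion. Still, if you treat every difference from the older pipeline as a correction, you could announce a lineage that doesn't exist.

So don't assume a gain. Confirm the level and pattern of dropout, since markers limited to clades would favour support-weighted ASTRID. With scattered losses of 80% or more, keep ASTRAL-III and run Asteroid and unweighted ASTER too, especially as ASTRAL-III itself can falter above 90%. To test the ranking for your case, simulate genes on a plausible tree, impose your own absences, and re-estimate gene trees and supports. Comparing Robinson–Foulds errors across paired replicates should show which of the four programs to favour.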